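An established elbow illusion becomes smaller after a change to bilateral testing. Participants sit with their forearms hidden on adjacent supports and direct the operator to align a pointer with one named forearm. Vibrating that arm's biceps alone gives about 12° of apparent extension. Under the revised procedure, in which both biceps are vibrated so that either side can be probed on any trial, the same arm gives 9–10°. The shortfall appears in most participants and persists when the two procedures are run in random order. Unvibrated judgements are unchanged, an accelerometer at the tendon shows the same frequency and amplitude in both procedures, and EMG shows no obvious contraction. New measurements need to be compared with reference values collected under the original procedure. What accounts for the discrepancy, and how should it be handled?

My best bet is a real interaction between the arms. With the forearms parallel in front of the body, the brain seems to rely partly on the difference between their spindle signals, so vibrating both biceps can reduce the illusion by the amount you see, even when the response is made with a pointer. However, your revision also leaves participants unsure which arm will be probed, and divided attention could produce a similar shortfall. A third, less likely cause is a different delay between vibration onset and judgement, since the illusion builds over seconds. Your checks already make order, baseline bias, weaker vibration and contraction unlikely.

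To separate these, interleave four conditions in the same participants: unilateral vibration, bilateral vibration with the side named beforehand, bilateral vibration with the side named only at the probe, and precued vibration with the second vibrator on a bony site on the other arm that gives no illusion. Also run the first two with the other forearm rotated outward about 90° at the same elevation, which should largely remove the interaction. Use about eight trials each, a fixed judgement time, the same brief conditioning contraction beforehand and enough rest for unvibrated judgements to return to baseline, since the illusion can outlast a 30 second break.

If the shortfall survives advance cueing but disappears with the bony site and shrinks with rotation, it points to muscle input from the aligned arm. If cueing restores 12°, attention is responsible, and naming the side beforehand fixes it. A similar loss with the bony site suggests general distraction, while recovery in every condition suggests that timing or muscle history differed.

For comparison with the existing reference values, use the original unilateral procedure. You can leave both vibrators strapped on and randomise sides across trials, naming and vibrating only one each time. If simultaneous vibration is essential, rotate the unjudged forearm outward and confirm that this restores unilateral values on each side. That reveals which arm will be probed, so if the arms must stay parallel, treat it as a separate measure with its own reference values.

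For bilateral data already collected, estimate a conversion from the people who did both procedures, checking the limits of agreement and whether the difference grows with illusion size. That may serve for group means, but I wouldn't simply add 2 to 3° to individual scores, especially in patients, whose interaction between arms may differ.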